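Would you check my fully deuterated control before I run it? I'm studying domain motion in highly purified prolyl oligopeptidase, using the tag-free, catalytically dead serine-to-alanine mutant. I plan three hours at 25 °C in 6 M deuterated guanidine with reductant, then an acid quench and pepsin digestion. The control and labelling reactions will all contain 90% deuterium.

The usual concern is a mismatch in deuterium content, but yours is 90% throughout.

I also paused over leaving an enzyme for hours among molecules it might attack, since ongoing chemistry can remove the very thing you intend to measure. A carboxylase assay in hot extract can read zero that way, with the product hydrolysing as it forms.

With wild-type prolyl oligopeptidase, the corresponding risk is self-cleavage. Despite its preference for short substrates, it can lose peptides containing proline or alanine even in 6 M guanidine. That calls for controls with and without inhibitor, as a covalent one can obscure the catalytic peptide. But self-cleavage requires a working active site, and your mutant has none.

Go ahead with the single preparation. Incubate for the full three hours, quench at pH 2.5 exactly as for your labelled samples, and use each peptide's centroid as its fully deuterated mass.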